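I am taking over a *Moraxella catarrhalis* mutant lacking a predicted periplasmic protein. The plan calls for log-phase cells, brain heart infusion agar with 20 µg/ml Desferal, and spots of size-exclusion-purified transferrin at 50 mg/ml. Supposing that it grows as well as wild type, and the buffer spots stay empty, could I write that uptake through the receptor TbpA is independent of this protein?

That sentence names a pathway, while my measurement only registers success. If a second path reaches the same endpoint, breaking the first leaves no trace. A fragment of the protein Alix, for instance, still captures its partner after losing one of two contacts, because the other holds.

My second path would probably be iron leaving transferrin for other transporters, which purification does not prevent. I could wrongly clear a protein that the receptor needs.

Empty buffer spots would not rescue the claim. At 20 µg/ml, deleting TbpA itself leaves full growth, so my supposed result could not exclude an equally essential role. I will plate the mutant, wild type and a TbpA-null strain at 20, 30, 40 and 50 µg/ml. I can claim independence if my mutant grows normally where the null fails, probably from 30 upward. If it fails only at 40–50, I will suspect an accessory contribution, as with the transporter CopB, and check by complementation.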